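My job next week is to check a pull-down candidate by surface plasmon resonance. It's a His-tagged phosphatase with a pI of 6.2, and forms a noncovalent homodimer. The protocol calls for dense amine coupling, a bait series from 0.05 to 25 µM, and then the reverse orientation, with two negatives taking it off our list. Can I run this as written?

Both tests present the target in the same assembled state, so they share a blind spot. If something lies over a recognition site, the assay reads low no matter how much target I supply. An HIV envelope protein can be plentiful on cells and hardly stain, simply because a sugar chain blocks the antibody's approach.

Here each subunit covers part of the other. If the bait caught single subunits in lysate by that patch, I'd get two negatives and strike off a real partner.

I need to change the rejection rule, since a dimeric hit can bind solely as a monomer, probably at the interface. Dense coupling goes too: I want light activation and low density, so that the untethered subunit can leave. After the intact runs, done without acid regeneration, two negatives will trigger a 30–60 second pulse of 10 mM glycine, from pH 3 down toward pH 2. Once the immobilized signal has halved, I'll repeat the bait series, with an unrelated analyte as a stickiness control. The candidate comes off the list only if that verified monomer surface is negative as well.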